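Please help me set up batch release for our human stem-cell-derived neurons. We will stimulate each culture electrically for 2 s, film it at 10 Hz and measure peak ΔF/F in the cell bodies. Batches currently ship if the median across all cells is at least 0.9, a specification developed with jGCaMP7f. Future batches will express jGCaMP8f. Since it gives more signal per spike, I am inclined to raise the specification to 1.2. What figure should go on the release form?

Set the figure from good cultures expressing 8f. Single-spike size does not tell you the peak during sustained stimulation. In mouse visual cortex imaged at 30 Hz, 8f gives smaller grating peaks than 7f despite its larger single-spike response, whereas in non-spiking fly L2 neurons imaged at high speed it gives larger visual responses. For your cultures at 10 Hz, treat the ratio as unknown. Either 0.9 or 1.2 could reject good batches or pass poor ones.

1. Choose several batches that meet your existing standards. Express 8f in some wells and 7f in sister wells, so that batch quality is shared.

2. Record both sets with the release test's exact pulse train, temperature and 10 Hz frame rate. Matching the indicator, stimulus and frame rate to future tests is the most important part of the plan.

3. Use the same baseline, background correction and cell inclusion rules throughout, because changing these also changes ΔF/F.

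4. Take each cell's peak and calculate the median across all cells, since that is the summary your specification uses.

5. Compare the two sets. If they disagree, the first thing to try is a limit of 0.9 × (8f median ÷ 7f median). See that it sits sensibly below the values of your good 8f batches, and otherwise set it directly from their range.

6. If you also report the percentage of responding cells, use a statistical test in place of an inherited amplitude floor. One workable choice is a one-way ANOVA at P < 0.01 for increased fluorescence during stimulation, using repeated trials.

Leave 1.2 off the form. Enter the limit obtained from the good 8f cultures, write the indicator, pulse train and frame rate beside it, and release future batches against that limit.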